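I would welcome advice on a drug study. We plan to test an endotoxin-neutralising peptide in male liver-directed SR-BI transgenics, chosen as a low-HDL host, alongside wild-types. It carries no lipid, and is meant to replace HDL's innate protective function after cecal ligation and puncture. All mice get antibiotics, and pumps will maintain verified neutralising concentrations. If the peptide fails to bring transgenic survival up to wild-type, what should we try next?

Most people would suspect underdosing, but your verified concentrations make that a poor lead.

You are replacing one function of a carrier that has several. When a carrier is depleted, everything that depends on its cargo is affected too, and restoring a single service leaves the other deficits in place.

HDL also provisions the mouse adrenal with cholesterol. Although the gland barely expresses the transgene, its lipid can be almost gone before sepsis begins, probably because the liver has taken the supply. The corticosterone response then falls short. Your peptide cannot restock the gland, so you might discard a useful drug for failing to correct what you took to be an innate immune defect.

Try hormone replacement next, after examining adrenal Oil Red O staining and comparing 24-hour corticosterone between genotypes. Plasma HDL cannot stand in for either measurement. Assign both transgenics and wild-types to steroids or vehicle. Use subcutaneous 6α-methylprednisolone, 1.6 mg/kg, plus fludrocortisone acetate, 40 µg/kg, directly after surgery, and half doses on each of the next four days.

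Do not take equal survival across genotypes as success, since steroids can achieve that by killing more controls. Ask whether each genotype does better than its own vehicle arm. If the transgenics do, and their lipid and corticosterone are low, retest the peptide with and without replacement.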